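How does a detector know which molecule its light came from? It doesn't. Biophysicists watching single receptors flash under blue light can lose those flashes in a haze when they add the drug BINA, probably because the drug glows faintly and vastly outnumbers the receptors.

Protein chemists choose a wavelength meant to excite only the amino acid tryptophan, whose emission reveals how exposed it is. Yet some proteins still shine with their tryptophan removed, probably from ionized tyrosines. In each case, a supposedly private channel has a second occupant.

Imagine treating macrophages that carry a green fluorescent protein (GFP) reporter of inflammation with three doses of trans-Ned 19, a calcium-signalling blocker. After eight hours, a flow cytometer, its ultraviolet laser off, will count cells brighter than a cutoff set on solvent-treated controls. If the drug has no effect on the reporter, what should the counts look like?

They may well climb. The possible second occupant here is the drug, which is fluorescent and can appear in the GFP channel even without ultraviolet excitation. More drug would nudge more negative cells over the line, suggesting inflammation in every repeat. The evidence is limited, and the size of any shift in macrophages has to be measured.

To do that, give macrophages lacking GFP each dose, with the same timing, washing and settings. For each dose, draw a cutoff that 99.5% of those cells fall below, and judge only the matching reporter cells against it. An inactive drug should then give a flat line.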